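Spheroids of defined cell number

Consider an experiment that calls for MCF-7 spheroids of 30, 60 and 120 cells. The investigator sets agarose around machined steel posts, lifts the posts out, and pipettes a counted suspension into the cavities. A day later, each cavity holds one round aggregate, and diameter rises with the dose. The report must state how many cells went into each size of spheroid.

The customary calculation multiplies concentration by volume, which assumes that every cell reaches the bottom. Yet extracting the posts can scar the gel, and cells lodge in those scars without needing to adhere. Something like a tenth to half may be held up, so a "60-cell" spheroid could begin with only 30 and still look perfect. Most lodged cells remain for days, and polishing or coating the posts offers little protection.

The dose is therefore an upper limit until the walls have been inspected. Keep the suspension stirred and count about ten trial dispenses. Then, at a stated starting time, image several cavities from each casting all the way from rim to floor. Fluorescently labeled cells in spare wells are easiest to see.

Starting number = cells delivered − cells outside the aggregate.

Confirm the answer by counting nuclei in a few aggregates before much division occurs. Report seeded and starting numbers separately, with the standard deviation, well count and time. The likely size of the loss rests on limited evidence, so never apply a standard discount.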